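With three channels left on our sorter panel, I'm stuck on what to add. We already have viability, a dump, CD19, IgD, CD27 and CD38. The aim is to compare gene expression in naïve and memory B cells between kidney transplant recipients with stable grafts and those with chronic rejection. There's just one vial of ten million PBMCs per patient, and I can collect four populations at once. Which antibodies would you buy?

I'd buy these three:

1. CD21 separates resting cells from activated and atypical CD21-low cells, whose frequency could otherwise masquerade as differential expression.
2. CD24, with CD38, lets you exclude transitional cells, which vary with graft status and immunosuppression.
3. CD11c identifies atypical cells more cleanly, including those inside the IgD+ CD27− gate.

After excluding transitional cells and plasmablasts, collect naïve, unswitched memory and switched memory cells from the CD21+ CD11c− gate, with CD21-low CD11c+ cells as your fourth population. If CD27-negative memory matters more to you, swap CD11c for CD45RB (clone MEM-55).

Titrate and rehearse on spare frozen PBMCs first. The smaller populations may yield only hundreds of cells, so sort straight into lysis buffer and match inputs across groups. Check for previous rituximab before thawing, since those vials may contain very few B cells.

Naïve sorts are usually fairly clean, but that's less certain in patients, and unequal memory contamination could mimic differential expression. Reconstruct heavy chains from your RNA-seq reads to check that both groups' naïve fractions are essentially unmutated.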